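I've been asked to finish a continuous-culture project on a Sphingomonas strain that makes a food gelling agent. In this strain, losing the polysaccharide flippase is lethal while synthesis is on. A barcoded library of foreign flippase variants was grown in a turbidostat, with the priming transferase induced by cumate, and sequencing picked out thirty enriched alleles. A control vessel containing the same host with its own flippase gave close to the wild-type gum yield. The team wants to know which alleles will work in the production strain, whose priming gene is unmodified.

Although the readout is barcodes, this is still a survival selection with pathway entry on an artificial promoter. Enrichment tells me who grew under cumate.

My first instinct is that the control vessel makes the production strain only a small step up. But that vessel held an efficient flippase. Its yield cannot tell me what a feeble one needs to stay alive in either host. Perhaps a later step caps gum output and hides a larger difference in precursor supply, or perhaps the hits barely clear the survival threshold. Neither explanation is established, but I should warn the team that most alleles may fail.

First, I'll recover the clones, drop any that make no gum and retransform the remaining alleles into a fresh selection host. That shows they cause rescue under cumate, and no more.

Second, I'll measure gum per cell mass for each, against both wild type and the selection host with its own flippase. I'll inspect colony size and cell shape too. Low yield is a warning however abundant the barcode was. Normal-looking variants may have better odds.

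Third, I'll build the strain that settles the matter, with native control of the priming gene and an inducible native flippase elsewhere in the genome. Each variant goes into the original flippase locus, behind the existing promoter and ribosome-binding site. Inducer stays in throughout construction, or I risk picking suppressors.

Fourth, I'll plate serial dilutions with and without inducer, scoring colony size and uninduced counts divided by induced counts. The native flippase is my positive control, and the unmutated foreign one is my negative. Every remaining allele gets tested, since the top barcodes can't vouch for the others.

Fifth, I'll delete the inducible copy from those that pass, in case leakage was supporting them, and confirm that they still make gum.

I'll report the two backgrounds separately. Until then, the number usable in production is unknown.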